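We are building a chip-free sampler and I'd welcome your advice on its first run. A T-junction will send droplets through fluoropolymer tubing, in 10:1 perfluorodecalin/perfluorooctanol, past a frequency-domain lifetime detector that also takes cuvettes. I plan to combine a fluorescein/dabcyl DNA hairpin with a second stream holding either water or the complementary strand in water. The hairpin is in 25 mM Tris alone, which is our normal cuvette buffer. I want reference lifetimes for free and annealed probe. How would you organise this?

Change the solutions first, so that both streams contain 150 mM NaCl. In PDMS chips with your carrier, low salt distorts the decay of a fluorescein/dabcyl hairpin. The same salt change does nothing in a cuvette, so good cuvette performance gives you no assurance about droplets. With 150 mM NaCl, both hairpin and annealed duplex give matching decays in chip droplets and cuvettes. Your tubing system goes beyond that setting, so start from those conditions and include a direct comparison.

1. Make 25 mM Tris at pH 7.5 with 150 mM NaCl and 0.2 mM MgCl2.
2. Use it for the hairpin, the complementary strand and the blank stream. Merging equal flows of salted probe and water would leave only half the intended salt.
3. Choose stock concentrations that give 1 µM labelled DNA after merging. With equal flows, load 2 µM.
4. Before any mixing runs, prepare folded hairpin at 1 µM and let it equilibrate. Put part in a cuvette and feed the rest through the aqueous inlets, so that it reaches the droplets undiluted.
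5. Measure both portions on your detector at the same temperature and modulation frequencies. Take repeats, and fit them all the same way.
6. Compare lifetimes and amplitudes. A difference beyond repeat scatter means that the droplet format is affecting the measurement, and those values should not become your references.
7. Anneal the probe to its complement in the same buffer and confirm that the duplex forms, since salt can alter binding. Repeat the split-sample comparison with this equilibrated duplex.

Skipping the buffer change risks building a droplet effect into the free-probe value against which every later sample will be judged. When the two formats agree, adopt those lifetimes as your references and make the 150 mM NaCl buffer standard for the sampler.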